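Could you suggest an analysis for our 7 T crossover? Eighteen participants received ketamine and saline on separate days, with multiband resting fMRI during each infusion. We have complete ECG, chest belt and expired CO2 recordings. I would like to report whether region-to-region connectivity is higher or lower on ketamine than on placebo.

Your answer may reverse with clean-up. Physiological or tissue regression can leave ketamine-related artefacts and show mostly increases, while independent component analysis (ICA) denoising shows mostly decreases.

Run spatial ICA on each scan, then remove noise components, recorded physiology and motion together. Compare this with ICA-only, physiology-only and tissue-only models, keeping motion throughout.

Add phase-randomised ICA and physiological regressors (|r| < 0.1 with their originals) to the tissue model. Persisting increases mean that regressor count doesn't explain a reversal.

Favour the combined result, but publish them all, as ICA can overclean.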